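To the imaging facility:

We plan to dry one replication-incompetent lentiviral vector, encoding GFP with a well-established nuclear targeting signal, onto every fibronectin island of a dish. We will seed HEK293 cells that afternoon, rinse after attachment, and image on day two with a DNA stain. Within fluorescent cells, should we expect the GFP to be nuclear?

Reply:

Loss of vector activity in storage is the usual concern, but you are seeding on printing day.

Your rinse does pass over lightly attached material, which liquid can carry elsewhere. On mixed arrays, rinsing before seeding or after attachment can contaminate neighbouring islands, possibly by shifting vector or cells. That is why those arrays are seeded unrinsed, rested for 30 minutes at room temperature, and incubated in the same medium.

For such movement to mislead, however, an island's position must tell you which construct it holds. All yours hold the same one, and you are asking about location inside a cell. Material may well move without changing that answer. Expect mainly nuclear GFP, keep your rinse, and compare with the DNA stain as planned.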